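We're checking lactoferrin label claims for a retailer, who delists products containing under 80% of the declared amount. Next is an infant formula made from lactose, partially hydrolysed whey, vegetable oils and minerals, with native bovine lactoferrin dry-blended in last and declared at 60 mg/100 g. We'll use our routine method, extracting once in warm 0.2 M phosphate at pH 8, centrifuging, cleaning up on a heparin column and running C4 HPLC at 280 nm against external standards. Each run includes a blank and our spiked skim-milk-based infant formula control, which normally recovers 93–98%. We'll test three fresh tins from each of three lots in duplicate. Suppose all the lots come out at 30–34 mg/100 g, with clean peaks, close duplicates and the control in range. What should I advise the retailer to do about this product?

A result of 30–34 mg/100 g is only 50–57% of the claim, well below the delisting limit of 48 mg/100 g. Dry blending can leave a powder uneven, but agreement across three lots and nine tins makes unlucky sampling implausible. Heat-denatured lactoferrin can escape a heparin method, but this protein was added native, after the wet processing, and the tins are fresh. Faulty standards or a failed column should have pushed your control out of range.

That control, though, establishes recovery from a skim-milk formula, and this product is built on partially hydrolysed whey. Does lactoferrin survive your clean-up equally well in both? Heparin captures it largely through its positively charged regions. A hydrolysate brings a great excess of peptides, some of which could compete for the column or associate with lactoferrin and keep it from binding. Whey aggregates could also carry some into the pellet during your single extraction. Labs' recoveries from partially hydrolysed formula differ widely, and I cannot tell whether these losses occur here, but external standards would correct for none of them.

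If they do occur, a correctly labelled product recovered at about 53% would read 32 mg/100 g. The peaks would be clean because the missing protein never reached the HPLC. The duplicates and lots would agree because they share a recipe, and the control would pass because it lacks the hydrolysate. Consistent underdosing would look exactly the same. Even a recovery of around 65% would put the true content near the retailer's limit.

I would advise the retailer to hold the decision until you have measured recovery in this formula. Add native lactoferrin at 60 mg/100 g to powder from each lot before extraction, and run it beside unspiked portions. If the added amount comes back at about your usual 93–98%, the shortfall is convincing and you can recommend delisting. If much less returns, the method needs adapting before it can judge this product. For now, your figures cannot say whether the manufacturer or the assay is responsible.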